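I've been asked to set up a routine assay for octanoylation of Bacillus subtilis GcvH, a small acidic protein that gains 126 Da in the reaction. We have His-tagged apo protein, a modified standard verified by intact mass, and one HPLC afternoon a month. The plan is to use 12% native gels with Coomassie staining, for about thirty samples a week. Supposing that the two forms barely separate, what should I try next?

My list of alternatives is short because I have already crossed off denaturing gels, purely on the size of the addition. That treats migration as a measure of mass. But proteins that are small and rich in acidic residues tend to bind SDS badly, and mass then says little about where they end up. The arithmetic can't tell me whether two forms will resolve.

With this acceptor, trusting it could mean weeks spent adjusting native gels or queuing for HPLC, while a usable method sits on the shelf.

There is a close precedent. His-tagged E. coli GcvH moves visibly faster on ordinary 12% SDS-PAGE once octanoylated, and separates from its apo form better there than on a 12% native gel. The reason is unknown, so I can only suspect that the Bacillus protein will shift, and I can't assume the direction.

So SDS-PAGE comes next. I'll put apo protein, modified standard and an equal mixture on both gel types, varying load and run length. A higher-percentage native gel is a fallback that might also work. If the mixture resolves best in SDS, I'll quench reactions directly in loading buffer, to 1×, and score the lower band as product provided that the modified standard runs there.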